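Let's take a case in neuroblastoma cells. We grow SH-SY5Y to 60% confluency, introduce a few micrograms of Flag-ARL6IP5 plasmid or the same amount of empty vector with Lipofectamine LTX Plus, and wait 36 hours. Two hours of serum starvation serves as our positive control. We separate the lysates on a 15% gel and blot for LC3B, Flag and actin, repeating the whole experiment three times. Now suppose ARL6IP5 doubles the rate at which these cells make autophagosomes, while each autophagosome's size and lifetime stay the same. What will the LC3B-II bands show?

LC3B-II forms when cytosolic LC3B-I is joined to phosphatidylethanolamine on growing autophagosome membranes. It runs faster than LC3B-I, at about 14 rather than 16 kDa, and our 15% gel separates the two. It is later degraded in lysosomes or recycled, so the band reflects the standing amount of autophagosome membrane.

At steady state, that amount is the formation rate multiplied by lifetime and size. If we double the rate and leave the other two unchanged, we double the pool. Autophagosomes turn over in tens of minutes to a few hours, so 36 hours is ample time to reach the new level.

We might wonder about the transfection itself, since cationic lipids can stimulate autophagy. However, our empty-vector cells receive the same reagent and amount of DNA, so that stimulation is already in the baseline we are doubling. It gives us no reason to expect the difference to disappear.

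We should therefore see a stronger LC3B-II band in the Flag-positive ARL6IP5 lanes than in the empty-vector lanes across our three repeats, with actin even. Normalised to actin, the increase will be roughly twofold if the doubling applies across the culture, and proportionally smaller if it applies only to the cells that took up plasmid. Our serum-starved control should also show more LC3B-II than fed cells.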